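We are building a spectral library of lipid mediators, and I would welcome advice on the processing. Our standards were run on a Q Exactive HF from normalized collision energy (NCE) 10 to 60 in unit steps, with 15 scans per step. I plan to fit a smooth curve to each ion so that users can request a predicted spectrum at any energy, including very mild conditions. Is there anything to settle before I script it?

Each scan is labeled with the energy you requested, but different requests need not produce different fragmentation. For mediators on this instrument, settings below roughly NCE 18 often yield the same ion proportions. A minimum applied energy would explain it, though that remains unproven. Fitting the full range can therefore make your library predict changes where none occur.

Have the script find where each compound starts responding. Compare the scans at 10, 18 and 20 against their scatter, then use your unit steps to pinpoint the boundary. Look lower if 10 and 18 differ, and higher if all three agree. Avoid hard-coding 18, as the evidence for it is narrow.

Fit each ion's relative intensity from that boundary upward, using a shifted, scaled log-normal curve, and check for runs of same-sign residuals at either end. Save the boundary with the coefficients and serve predictions only above it. For milder settings within your measured range, show the measured plateau spectrum, labeled as such. When a future standard is scarce, take one point inside the plateau and cluster the next few just beyond it.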